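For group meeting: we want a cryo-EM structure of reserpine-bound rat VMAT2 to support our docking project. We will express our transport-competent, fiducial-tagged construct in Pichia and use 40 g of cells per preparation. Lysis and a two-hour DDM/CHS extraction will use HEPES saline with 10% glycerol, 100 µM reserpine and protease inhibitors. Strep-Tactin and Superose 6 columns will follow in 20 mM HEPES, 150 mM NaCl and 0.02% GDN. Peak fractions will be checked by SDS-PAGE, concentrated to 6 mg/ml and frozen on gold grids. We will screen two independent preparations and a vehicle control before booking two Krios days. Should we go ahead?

We have plenty of reserpine on paper. Assuming 200 ml of lysate, 100 µM supplies 20 µmol against perhaps tens of nanomoles of transporter, so even heavy partitioning into micelles should leave an excess. Protein supply also looks plausible, since 50 µl at 6 mg/ml takes only 0.3 mg from 40 g of cells. The fiducial should help alignment, and transport activity argues against a tag that has wrecked the binding site.

What we may lack is a useful binding rate. Reserpine enters the cytoplasm-facing state of VMAT2, and its tight binding is strongly accelerated by a proton gradient. We first add it as we break the cells, diluting their ATP, and then dissolve the membranes that hold the gradient. Binding that takes minutes in energised vesicles could take many hours without them, against our two-hour extraction. Some spontaneous binding is possible, depending on which conformation our construct favours, but mostly empty transporter seems a serious risk. Results differ between labs on whether such preparations end up without the drug.

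Should we also worry about the drug-free columns? Once formed, the tight complex should release reserpine very slowly, so washout is the lesser concern, and supplementing the buffers would not reliably fix a failure to load. Our checks would probably miss either problem. Empty and bound protein can give the same gel band, elution peak and screening classes, and two preparations could agree because both are empty. We might discover that only after spending both Krios days.

We should hold the booking and move the loading step ahead of detergent, breaking a small batch of cells gently and incubating the sealed membranes with reserpine and 5 mM MgATP for about thirty minutes at 30°C, so that the yeast proton pumps can energise them. We will then measure reserpine per transporter in the purified peak by LC-MS, subtracting an equally treated preparation without VMAT2 to allow for micelle carryover. If occupancy approaches one, we scale up, screen and book.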